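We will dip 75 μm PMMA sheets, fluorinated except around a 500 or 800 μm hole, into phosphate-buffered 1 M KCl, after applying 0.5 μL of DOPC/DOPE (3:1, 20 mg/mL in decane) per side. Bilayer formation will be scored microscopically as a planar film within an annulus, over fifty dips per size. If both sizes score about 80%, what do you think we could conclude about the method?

The main question is whether the scored film could be a thick layer of lipid and decane. To overturn the result, such layers would have to account for a substantial share of the positives. However, a thick film generally merges smoothly into its rim, whereas thinning to a bilayer produces a distinct boundary between the flat centre and the annulus. DOPC/DOPE at 20 mg/mL in decane is a conventional mixture that thins spontaneously across holes of this size. Frequent misclassification is therefore unlikely if that boundary is required. Some decane will remain within the bilayer, as is normal for this membrane type.

Sampling limits the comparison between sizes. Forty successes in fifty gives a 95% interval of roughly 67–89%, so a difference of about 15 percentage points could go unnoticed.

The reasonable conclusion is that dipping forms bilayers in about four attempts out of five at both 500 and 800 μm, with no large effect of size. Lifetime and electrical sealing remain unmeasured. If the membranes are intended for recording, a subset should be checked for gigaohm resistance and a capacitance of roughly 0.4 μF/cm² of thinned area.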